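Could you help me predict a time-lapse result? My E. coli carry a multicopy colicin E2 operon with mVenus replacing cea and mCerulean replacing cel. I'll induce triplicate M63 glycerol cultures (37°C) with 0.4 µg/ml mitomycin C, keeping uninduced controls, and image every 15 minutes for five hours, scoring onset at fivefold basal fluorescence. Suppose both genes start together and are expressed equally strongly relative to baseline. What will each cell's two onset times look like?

I need to separate when a gene turns on from when its reporter crosses the threshold. After mitomycin C damages DNA, LexA must be cleaved, and the fluorescent proteins must accumulate and mature. The SOS delay varies between cells, but within one cell it is shared by both reporters. With equal expression relative to baseline, the fivefold threshold favours neither.

That leaves maturation, which could make simultaneous expression look sequential. To produce a convincing lag, the difference would need to approach two frames, or about 30 minutes. Both mVenus and mCerulean mature fairly quickly in aerated E. coli at 37°C, roughly on a scale of several minutes to twenty minutes. I would estimate their difference at about ten minutes or less. That can push two crossings into neighbouring frames, perhaps more often in one direction, but it should not separate them by several frames.

I also wonder whether cells could lyse before the second reporter registers. Since cel has been replaced, the operon's lysis protein is absent, so that should not cut the traces short.

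I expect each responding cell's two onset times to be essentially the same, falling in the same frame or one 15-minute frame apart. Different cells may switch on at quite different times, so plotting cyan onset against yellow onset should give points spread along the diagonal. Uninduced controls should mostly stay below threshold, with occasional spontaneous cells turning on both colours. I would not interpret a one-frame offset as a difference in gene timing.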